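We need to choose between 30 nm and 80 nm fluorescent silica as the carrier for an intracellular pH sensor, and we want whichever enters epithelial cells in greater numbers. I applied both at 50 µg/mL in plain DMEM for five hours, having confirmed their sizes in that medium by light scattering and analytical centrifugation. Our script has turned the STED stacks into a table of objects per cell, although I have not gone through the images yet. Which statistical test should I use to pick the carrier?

Repeat the exposure with serum, and inspect the exposed cells before testing any difference. In plain DMEM, silica can collect into micrometre-sized agglomerates on membranes, which neither of your suspension measurements can see. Open your stacks and look for large, saturated patches. Watershed finds no intensity minima in them, so a script can return numbers unrelated to uptake. Reimaging at lower power would hide single particles, and no statistical test repairs either loss.

1. Match the doses by number, because equal masses supplied about nineteen times as many small particles. Use N = C/(ρπd³/6), where C is mass concentration, ρ is 1.8 g/cm³ and d is the electron microscopy diameter. For 9 × 10¹⁰ particles/mL, you need about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm.
2. Make fresh dilutions in DMEM with 10% fetal bovine serum. Give each well of a 12-well plate 1 mL for five hours at 37 °C under your usual CO₂, then wash twice and fix.
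3. Examine a pilot coverslip for each carrier. You want distinct spots without large surface deposits, so lower both doses if deposits persist. This check matters because the recipe has little support beyond one lung cell line. Also check lactate dehydrogenase release for membrane damage.
4. Record whole cells with 30 nm pixels and 130 nm steps. Deconvolve, threshold by Otsu's method, apply watershed, and keep objects completely inside the filled membrane outline.
5. Convert each agglomerate's width w into chain, sheet and sphere estimates, using w/d, 0.91(w/d)² and 0.74(w/d)³. Keep these apart from the object counts, as blur and bleaching make them approximate.

Then compare the carriers across independent exposures. A spot can conceal several 30 nm particles, so choose a winner only if the ranking holds under all three shapes. That choice will apply to delivery with serum present.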